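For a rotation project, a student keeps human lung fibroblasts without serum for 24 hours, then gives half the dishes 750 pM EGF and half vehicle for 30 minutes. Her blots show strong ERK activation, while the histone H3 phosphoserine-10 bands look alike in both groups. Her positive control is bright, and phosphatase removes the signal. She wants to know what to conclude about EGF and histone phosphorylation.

**1. Can she report that serine-10 phosphorylation is unchanged?**

She cannot yet. In starved fibroblasts, the detectable gain after EGF occurs on tails dimethylated at lysine 9, which many H3S10ph antibodies fail to recognize. Her controls show that the antibody detects phosphate, but say nothing about its tolerance of neighboring methylation.

**2. What should she measure next?**

She should blot for H3K9me2S10ph beside conventional H3S10ph and total H3, using BSA blocking and linear exposures. Beforehand, she should spot unmodified, K9me2, S10ph and K9me2S10ph peptides at 0.5 and 1 µg to confirm that the new antibody recognizes only the combination. Each mark gets its own fold change: its loading-corrected signal divided by the corrected vehicle mean.

**3. What would make an increase convincing?**

Cell cycle profiles should match, since extra mitoses would inflate the dual mark. Two hours of pretreatment with the MSK inhibitor SB747651A at 5 µM should prevent the rise. Reports from different labs conflict, so she must let her own paired blots establish which form responds.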